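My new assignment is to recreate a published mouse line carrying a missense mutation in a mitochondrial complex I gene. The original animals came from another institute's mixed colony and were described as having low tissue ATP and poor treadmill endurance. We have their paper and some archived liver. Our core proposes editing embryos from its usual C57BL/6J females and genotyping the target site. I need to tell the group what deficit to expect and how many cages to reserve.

The published deficit belongs to a whole mitochondrial genome, and the core would copy just one position. Flies show why that matters. Their CoI T300I mutation is lethal in the heat with the normally harmless CoIII leucine 109, yet is rescued by the proline most stocks carry. That is one established pair, and it does not tell me whether this mouse allele has a partner. Checking is still cheaper than breeding the wrong colony.

I will sequence the complete mtDNA coding region from the archived liver and from our actual egg donors. If they differ beyond the target, I will seek females of the original maternal lineage or the nearest match. Breeding to males from the old colony would not restore its mitochondria.

I will verify the haplotype and mutation load in the edited animals, keep unedited maternal relatives as controls, and backcross both groups to one nuclear background. A small ATP and treadmill pilot will then set cage numbers. If a matched line looks normal, nuclear modifiers remain possible.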